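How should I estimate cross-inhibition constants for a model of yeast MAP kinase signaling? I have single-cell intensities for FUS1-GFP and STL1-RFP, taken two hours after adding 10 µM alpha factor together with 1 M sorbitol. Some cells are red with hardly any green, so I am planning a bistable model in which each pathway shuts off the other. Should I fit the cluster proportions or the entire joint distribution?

Dead yeast stop making reporter and can give off red fluorescence of their own. Your treatment may kill around a third of the cells, even though sorbitol alone is well tolerated. Either fit could therefore turn death into strong cross-inhibition, while the survivors may be running both pathways.

Get a dataset of living cells before fitting anything.

1. Repeat with 0.75 M KCl, where losses should be nearer one in twenty, and keep a sorbitol sample to interpret your existing data.
2. Include untreated and single-stimulus cultures. Stain aliquots with 0.01% methylene blue at the start, at two hours and at the end, and calculate the blue fraction among several hundred cells. Those rough death rates come from one background, so yours may differ.
3. Treat a strain lacking reporters identically, and see whether it produces your red cluster.
4. Remove dead cells using a marker unrelated to GFP or RFP, and state how many you removed.

Then fit the survivors' joint distribution. Sample out to three hours, since stress delays mating induction. Consider bistability only if separate states persist among living cells.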